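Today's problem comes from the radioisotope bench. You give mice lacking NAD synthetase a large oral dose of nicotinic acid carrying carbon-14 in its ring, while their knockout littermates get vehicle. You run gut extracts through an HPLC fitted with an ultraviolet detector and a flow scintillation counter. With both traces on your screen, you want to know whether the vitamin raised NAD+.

Use the ultraviolet peak, calibrated against standards, to get total NAD+ per milligram of tissue. Subtract the vehicle mean from the dosed mean, and put a confidence interval on that difference.

Why not trust the counts? They follow the ring, and the ring can be left behind. Once nicotinic acid has become its riboside, the enzyme BST1 can trade the radioactive base for the animal's own nicotinamide. Out comes cold nicotinamide riboside, which makes cold NAD+ with no need for the synthetase. Your counter could miss almost the entire response.

The counts do help with the route. Divide them, as disintegrations, by the dose's specific activity to get labeled NAD+, and subtract that from the total. A cold gain, accompanied by more hot nicotinic acid riboside and more cold nicotinamide riboside, points to exchange. Those intermediates may need a separate assay, and without them slower breakdown remains possible. Check nicotinamide too, since exchange can insert label if it is hot.

The evidence in animals is thin. To implicate BST1, you would have to remove it too and see the gain vanish.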